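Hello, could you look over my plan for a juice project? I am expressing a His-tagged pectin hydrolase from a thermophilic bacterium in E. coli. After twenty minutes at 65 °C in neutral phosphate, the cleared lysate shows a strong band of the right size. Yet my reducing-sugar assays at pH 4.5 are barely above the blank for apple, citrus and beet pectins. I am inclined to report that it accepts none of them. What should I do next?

Hold off on that report. Your gel shows solubility at neutral pH, but heat-enriched enzyme can precipitate in acid and appear inactive. Purify a fresh, unheated lysate on nickel resin, elute at pH 7.4 with about 240 mM imidazole, and desalt. Lower the pH only as you mix each reaction. Support for this switch is limited to a different enzyme, so incubate both preparations under your exact assay conditions, centrifuge, and run supernatants beside pellets on a gel. Retest the pectins with whichever stays dissolved and cleaves a known substrate.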